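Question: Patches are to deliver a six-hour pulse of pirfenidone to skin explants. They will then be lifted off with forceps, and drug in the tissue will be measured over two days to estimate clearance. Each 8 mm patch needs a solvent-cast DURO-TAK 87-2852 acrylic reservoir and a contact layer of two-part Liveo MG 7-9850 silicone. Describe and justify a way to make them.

Model answer: The design assumes that pulling on one part of an object brings the rest along. Wherever an attachment meets a force it never faced during preparation, it may break, and the specimen is no longer what the experimenter thinks. Thus an aphid settled on a leaf is often knocked away by the liquid nitrogen meant to freeze it in place, taking with it the evidence of where it fed.

The vulnerable attachment here joins silicone to acrylic, and the forceps supply the force. Silicone that is cured first and laminated afterwards can remain on the skin, probably because set gel releases readily from acrylic as well. Any drug in that remnant could keep entering the explant or be extracted with it, making clearance look slower, although the amount may be small. Scraping it off would risk damaging the tissue.

The silicone should therefore be applied as a liquid and cured on the reservoir, a treatment that pirfenidone withstands. Dry an even matrix at 80 °C for about an hour, continuing if solvent is not yet below 1%. Mix the silicone 1:1, degas it, and coat within half an hour. Aim for 15–20 mg/cm², because layers near 10 sometimes delaminate. Cure at 80 °C for 20 minutes, and check on spare skin that both layers lift together.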